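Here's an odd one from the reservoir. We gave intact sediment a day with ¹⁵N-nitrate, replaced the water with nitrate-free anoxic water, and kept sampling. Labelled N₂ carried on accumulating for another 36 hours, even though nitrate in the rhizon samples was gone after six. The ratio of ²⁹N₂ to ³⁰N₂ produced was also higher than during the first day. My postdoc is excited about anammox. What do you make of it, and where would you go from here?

My bet is denitrification of nitrate stored inside cells, such as diatoms or large sulfur bacteria, which rhizons miss. If those stores still held older, unlabelled nitrate after a day with tracer, the ratio would rise without anammox. Dropping from 90% to 70% ¹⁵N takes ²⁹N₂/³⁰N₂ from 0.22 to 0.86.

Some of the tail is probably also first-day N₂ diffusing out of the sediment, though that explains the ratio less readily. Anammox remains possible, but it would still need a nitrite supply.

I'd do three things:

1. Repeat with enough cores to sacrifice triplicates at the water change and at 6, 18 and 36 hours. Measure labelled N₂ in sediment plus water. A rising total means production, while a constant total means delayed release.

2. Slice parallel cores and compare porewater nitrate with that released by freezing and boiling, including its enrichment from the water change onwards. Divide the ¹⁵N gained in N₂ (excess ²⁹N₂ plus twice excess ³⁰N₂) by the store's measured ¹⁵N fraction, or unlabelled product will look like missing nitrogen. Storage is supported if the extra pool falls enough to account for that corrected amount. Look at fresh surface sediment under the microscope too.

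3. Preincubate anoxic slurries until nitrate, including stores, is gone. Add 100 µM ¹⁵N-ammonium with and without 50 µM unlabelled nitrite, and follow for 24 hours. Nitrite-dependent ²⁹N₂ production without ³⁰N₂ would give your postdoc good evidence.

If neither stores nor anammox turn up, check for oxygen leaks, because nitrification could be supplying unlabelled nitrate.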